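Someone reading a PET scan naturally assumes that radioactivity marks the labelled cells that were injected. However, the metal label escapes from dying cells and collects in the skeleton, making bone look like a more popular destination than it is.

Likewise, a glowing fungal nucleus suggests that a fluorescently tagged transcription factor remains there. The sturdy tag can survive after the factor has been digested, so brightness overstates what is left. Neither marker needs its original owner in order to register.

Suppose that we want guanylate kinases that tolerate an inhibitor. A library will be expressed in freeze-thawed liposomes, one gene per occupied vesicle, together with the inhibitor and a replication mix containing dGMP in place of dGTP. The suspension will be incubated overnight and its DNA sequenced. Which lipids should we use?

This design also trusts a proxy that works without its owner, and so can overstate where that owner is. Nucleotide supports copying wherever it ends up, just as metal radiates and the tag glows. In freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, nonproducers replicate near producers, probably through leakage, so sensitive variants could pass as tolerant.

Here the first remedy is to limit escape, which charge and separate encapsulation do not rule out. Begin with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%, alongside a cholesterol-free version. Prepare active and inactive controls separately, initially without inhibitor. Incubate them alone and mixed 1:1 after the last thaw, with DNase outside. Use specific qPCR to measure how much mixing benefits the inactive gene, since cholesterol suppresses cross-feeding only partly.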